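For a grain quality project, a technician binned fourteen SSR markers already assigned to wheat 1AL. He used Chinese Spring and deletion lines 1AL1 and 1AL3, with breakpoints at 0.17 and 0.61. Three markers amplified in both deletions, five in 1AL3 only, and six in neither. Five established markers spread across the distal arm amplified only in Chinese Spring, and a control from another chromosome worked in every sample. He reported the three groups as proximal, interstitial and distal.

His assignments are sound. A band in a deletion line misleads when sequence from the supposedly lost segment survives somewhere in the genome, because PCR detects it wherever it sits. On this arm that concern attaches to 1AL6, which retains some distal markers, and the warning sign is a marker missing from a longer arm but present in a shorter one.

He used 1AL1 and 1AL3, which are the appropriate lines for these boundaries, and his results contain no such reversal. Everything missing from 1AL3 is also missing from 1AL1. The established distal markers are absent from both, and the control from another chromosome shows that both DNA samples can be amplified.

The ordinary scoring rule therefore applies. The three markers present in both lines lie between the centromere and 0.17, the five present only in 1AL3 lie between 0.17 and 0.61, and the six absent from both lie between 0.61 and 1.00. He can enter these intervals in the project database as they stand, with no further deletion lines needed.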